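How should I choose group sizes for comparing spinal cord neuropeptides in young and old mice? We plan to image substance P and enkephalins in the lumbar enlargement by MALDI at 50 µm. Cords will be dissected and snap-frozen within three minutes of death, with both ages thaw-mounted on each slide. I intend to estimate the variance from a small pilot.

Before estimating variance, look at the interval in which your material is out of the animal but still reactive. Changes during such a wait push samples in a common direction, so replication cannot average them away. Platelets in citrated blood clump on a mixer, for example, and counting more tubes only gives a more precise underestimate.

Your equivalent loss would come from peptidases, acting during dissection and probably after thawing. Intact peptides would read low, and if older cords take longer to remove, you could mistake extra degradation for ageing. For mouse cord this is a strong suspicion that needs testing.

In rat brain, snap-freezing even at one minute fails to preserve labile peptides, and heating first gives two- to sixfold more signal for many. So give your pilot two arms. Snap-freeze one, and stabilize the other fresh at 95 °C before freezing, with a matched delay as near one minute as possible. If heating protects the cord, intact substance P should rise while substance P(1–9) falls. Inspect the morphology too, because voids tolerable at 150 µm may matter at 50 µm. If both checks pass, heat every cord and calculate group sizes from the heated arm's variance.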